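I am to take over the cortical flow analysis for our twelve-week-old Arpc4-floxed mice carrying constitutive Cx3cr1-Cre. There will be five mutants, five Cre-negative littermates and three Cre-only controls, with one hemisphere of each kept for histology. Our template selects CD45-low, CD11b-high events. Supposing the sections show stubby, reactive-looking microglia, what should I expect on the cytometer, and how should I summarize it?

My instinct would be to predict brighter CD45, but reactive shape does not justify that here. Adult microglia with this developmental Arp2/3 loss stay CD45-low and fall into two groups, one high and one markedly low for CD11b. Our template would show me only the first.

I need to rebuild it around live CD45-positive singlets that are negative for CD3, CD19, Ly6C and Ly6G. I cannot make P2RY12 or TMEM119 a requirement, since both decline too. With all three genotypes stained together, I will look along the whole CD11b axis and overlay CD45. My first try at defining background will be a tube missing only anti-CD11b.

A dim group confined to mutants means reporting each group's share and intensities mouse by mouse. The old gate stays only if there is no such group and it holds the mutant cells. Any CD45 rise calls for a wider gate and an identity check.

For the saved hemispheres, I will verify IBA1 against nuclear PU.1 in mutants and controls before scoring CD11b in IBA1-positive cells. I will start on the template today.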